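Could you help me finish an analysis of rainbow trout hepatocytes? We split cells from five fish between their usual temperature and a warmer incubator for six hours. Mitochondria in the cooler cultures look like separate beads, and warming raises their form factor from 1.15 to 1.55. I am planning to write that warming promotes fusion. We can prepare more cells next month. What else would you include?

I would measure mitochondrial size before making that claim. Your beads start close to 1, the lowest possible value of perimeter²/(4π × area). Lengthening raises that value, but so does pinching off a bud, and light microscopy can blur the two into similar outlines.

Begin by revisiting the highest-scoring objects to see whether they look tubular, pinched or crowded together. Then repeat the six-hour exposure with cells from several fish, fixing parallel samples for fluorescence and transmission electron microscopy. Measure the greatest edge-to-edge distance of about 100–150 mitochondrial profiles at each temperature. Plot all the values as well as each fish's mean, because a thin slice can make a long organelle look small.

If warming shifts the profiles toward smaller sizes, write "consistent with fragmentation." If they lengthen and you see unbroken tubules, describe elongation. For now, say that they became less circular.

Evidence for scores rising during fragmentation is limited and comes from human macrophages. The geometry also applies to trout, but your size measurements must establish what happened.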